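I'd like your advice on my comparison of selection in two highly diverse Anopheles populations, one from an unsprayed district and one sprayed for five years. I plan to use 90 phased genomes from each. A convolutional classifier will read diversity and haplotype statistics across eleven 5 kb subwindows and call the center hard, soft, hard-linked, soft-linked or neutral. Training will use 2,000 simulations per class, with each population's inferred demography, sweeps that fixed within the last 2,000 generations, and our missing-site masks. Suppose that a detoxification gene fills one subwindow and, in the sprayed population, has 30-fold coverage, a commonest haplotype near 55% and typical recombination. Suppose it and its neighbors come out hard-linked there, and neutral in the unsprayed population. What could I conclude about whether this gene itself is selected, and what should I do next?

Taken literally, hard-linked means that a sweep occurred nearby and the gene hitchhiked. However, the classifier has only been shown sweeps that fixed. Five years of spraying, at roughly ten generations a year, gives 5 × 10 = 50 generations, and a commonest haplotype near 55% suggests that any sweep is incomplete.

That mismatch matters. At the center of an incomplete sweep, one long haplotype coexists with diverse unswept chromosomes. The flank of a completed sweep looks much the same, because recombination has let some diversity escape. With no partial-sweep class, the network could confidently label the true target hard-linked, although findings on this kind of mislabeling are mixed across labs. Such recent, strong selection could also affect more than the entire 11 × 5 = 55 kb window, leaving little central contrast.

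Other explanations fare less well. Poor genotyping is unlikely at 30-fold coverage with matched masks, and typical recombination argues against a cold spot. A bottleneck should act genome-wide and is at least partly represented in the simulations. A completed soft sweep could leave a 55% haplotype, but that class was available and was not chosen. True hitchhiking remains possible, although a completed sweep nearby should produce a diversity trough and a hard call, which none of the neighbors received. A more distant or incomplete sweep is not excluded.

The calls would therefore support recent selection in the region, consistent with spraying, but would neither establish nor exclude the gene as its target.

The next step is to retrain with ongoing sweeps, both central and linked, spanning intermediate frequencies, new and standing variants, and onset around the start of spraying. The windows should be wide enough to reach background diversity. Held-out partial sweeps should be run through both classifiers, to test whether the original mislabels their centers and how precisely the replacement locates them. As an independent check, haplotype sharing among carriers of the common haplotype should be traced outward against the unsprayed population, to see whether it peaks at the gene and decays on both sides.

An incomplete sweep at or near the gene is the likely result. Confidence that the gene itself is responsible is only moderate, since so young a sweep may not be resolvable to 5 kb.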